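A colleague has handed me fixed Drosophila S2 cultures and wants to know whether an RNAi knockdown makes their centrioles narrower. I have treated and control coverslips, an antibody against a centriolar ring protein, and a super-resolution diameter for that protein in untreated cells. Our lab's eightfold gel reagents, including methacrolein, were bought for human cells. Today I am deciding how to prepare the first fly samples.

I should begin with just 7–10 minutes of anchoring in 0.1% methacrolein at 37 °C, then immediately wash three times in PBS, 5 minutes each, before embedding. A generous soak feels safer for retaining protein, but it keeps compact structures from opening fully. Centrioles can come out some 15% narrower at 20 minutes and a third narrower after hours. That looks just like the phenotype I am seeking, so both groups need identical timing.

I cannot assume that the window transfers to flies, given how little evidence supports it. Spare untreated coverslips will get 3, 7, 10, or 20 minutes, which also covers the possibility of anchoring too little. For each, I will average about 20 end-on rings at a fixed position and divide by our super-resolution diameter. That gives the centrioles' own expansion factor.

I will keep the time at which this number agrees with the swelling of the gel. If none does, denaturation is the next thing to vary. The knockdown coverslips can wait until then.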